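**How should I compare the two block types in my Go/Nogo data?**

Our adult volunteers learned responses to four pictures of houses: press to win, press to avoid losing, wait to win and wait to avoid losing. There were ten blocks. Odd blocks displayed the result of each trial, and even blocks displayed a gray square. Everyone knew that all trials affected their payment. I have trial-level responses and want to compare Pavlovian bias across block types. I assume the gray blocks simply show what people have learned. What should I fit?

**Best answer**

I would predict more bias in the gray blocks, perhaps a third to a half more, so don't treat them as a neutral test of learning. When results disappear, pressing tends to decline mostly for loss cues. That widens the bias even if people get slightly more trials right overall.

1. Calculate accuracy for each person, condition and block. Keeping the block types apart, score bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

2. Fit the mixed model `accuracy ~ action * valence * block_type * centered_block`, with participant random effects. Set nogo, avoid and gray to +0.5, and their opposites to −0.5. A positive action × valence × block type term means more bias in gray blocks. Keep its random slope if it can be estimated, since dropping it can overstate precision.

3. Look at how bias changes with block number. Your gray blocks come later on average, and you can't count on practice shrinking the bias.

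4. Report the change for each of the four houses, along with overall accuracy and go minus nogo accuracy. This matters most for interpretation, because either worse conflict trials or better compatible trials can raise the score. The likely pattern is steady go-to-win, worse go-to-avoid, slightly better nogo-to-win and clearly better nogo-to-avoid.

5. Rerun the analysis as a trial-level logistic regression to see whether the effect depends on using percentages. Also compare each gray block with its neighbors, in case learning is nonlinear.

6. Compare models that let go bias, Pavlovian weight or both differ by block type. Invisible consequences may reduce perceived control and favor Pavlovian responses. However, simple reluctance to press can produce the same interaction if go-to-win stays near ceiling. Collect control ratings next time if you have none.

The evidence behind my prediction is thin and comes from healthy young adults, so let these checks tell you whether it holds in your sample.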